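Anyone growing dendritic cells from mouse marrow would assume that a week is enough. I read today that this suits one progenitor, while another produces its crop only after the second week, probably because it has several stages to go through. The routine harvest makes it look unproductive.

Then I read about the light given off by chemically stimulated white cells. In several mammals it peaks within a quarter of an hour, but in horse blood it takes nearly an hour. Nobody knows why, and protocols may contribute. In both fields, using another system's clock makes slow look feeble.

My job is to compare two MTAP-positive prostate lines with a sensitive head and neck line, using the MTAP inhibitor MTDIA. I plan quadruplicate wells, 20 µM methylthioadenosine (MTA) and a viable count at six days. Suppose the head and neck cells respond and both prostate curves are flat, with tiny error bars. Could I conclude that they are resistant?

I would be judging unfamiliar cells once, at a time that suits a familiar line. A single look can't separate "never" from "not yet". The head and neck cells are my early progenitor, and day 6 is my routine harvest. Their response would show that the drug works, and the error bars that I pipette well, but I could still be underrating both prostate lines.

So I could conclude only that they hadn't responded by day 6. Prostate lines can go from that to nanomolar IC50s by day 12. Increased MTAP may explain the delay, though the evidence is only correlative.

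I'll run at least twelve days with MTA, changing medium and compounds every 48 hours. On days 4, 8 and 12 I'll count, replate and compare with MTA-only controls, correcting for discarded cells. A falling IC50 means continuing, and only a line that stays flat throughout gets labelled nonresponsive.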